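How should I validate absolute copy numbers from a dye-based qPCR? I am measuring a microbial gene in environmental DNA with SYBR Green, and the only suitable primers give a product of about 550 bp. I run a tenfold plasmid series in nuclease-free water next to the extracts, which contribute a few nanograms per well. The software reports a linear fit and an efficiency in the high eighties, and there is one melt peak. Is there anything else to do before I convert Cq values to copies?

Most people accept the standard curve's efficiency and then check the samples for inhibitors, but neither step shows that standards and samples amplify alike. The curve describes only the spacing between dilutions. For products of roughly 350–720 bp, the clean plasmid wells can be the weak performers, because they contain so little total DNA. Their late Cq values can inflate your unknowns severalfold or more while the fit looks fine.

The remedy is about 0.05 ng/µL of non-target DNA in the entire master mix.

**Set it up.** Use pUC19 or salmon sperm DNA, provided your primers do not bind it. For 20 µL, combine 10 µL of 2x mix, your usual primers, 1 µL of 1 ng/µL carrier, template and water. No-template controls get it too. Adding it only to the plasmid diluent would leave any dilute samples mismatched, and you should not count on BSA as a replacement. Cut the plasmid as well, since circular standards may add a bias of their own.

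**Measure efficiency well by well.** Export the readings with baseline subtraction off, ROX-normalized where relevant. In LinRegPCR or similar software, estimate each baseline, then regress log10 fluorescence on cycle number for four to six exponential cycles. Calculate efficiency as 100 × (10^slope − 1). You want standards and samples to match, somewhere in the 70–110% range.

**Settle the dose.** Compare 0, 0.025, 0.05 and 0.1 ng/µL on concentrated and dilute standards plus typical extracts, and take the least that closes the gap. Beyond 0.1 ng/µL, the calculated efficiencies often become implausibly high.

**Verify.** Moving the threshold over a tenfold range should barely alter your copy numbers. Blanks should be clean and melt profiles unaltered. Ideally, also recover a known genomic DNA at two widely spaced concentrations. You still need an inhibition check.

This rests on one lab's work, the mechanism is unproven and some mixes show no benefit, so let the dose comparison decide.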